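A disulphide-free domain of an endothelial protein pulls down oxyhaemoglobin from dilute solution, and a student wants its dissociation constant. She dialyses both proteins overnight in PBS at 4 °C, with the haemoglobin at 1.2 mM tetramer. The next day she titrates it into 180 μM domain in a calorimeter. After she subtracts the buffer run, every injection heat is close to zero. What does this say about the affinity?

Each corrected heat is approximately q = VΔHΔ[complex], where V is cell volume and ΔH is binding enthalpy. Forming complex requires intact binding surfaces. Oxyhaemoglobin generates oxidants roughly in proportion to concentration multiplied by time, so a night at millimolar concentration may damage those surfaces, even when cold. Thus q can vanish despite good native affinity. This mechanism is unproven, but suggests two checks using fresh proteins. Either protect both during dialysis with 1 mM β-mercaptoethanol, or cut concentration and time by promptly titrating 600–800 μM domain into 20–40 μM freshly gel-filtered haemoglobin.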